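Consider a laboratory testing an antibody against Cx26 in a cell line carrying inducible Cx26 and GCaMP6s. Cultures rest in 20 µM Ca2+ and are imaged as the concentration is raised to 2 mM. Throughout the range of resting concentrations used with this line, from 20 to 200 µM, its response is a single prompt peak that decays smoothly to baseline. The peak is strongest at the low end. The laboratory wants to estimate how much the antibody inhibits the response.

Most people would keep the condition that gives a strong response and compare areas with and without antibody. Here that is the right choice.

Caution is needed in cells such as Cx26-expressing keratinocytes, where most of the area comes from a second, broad wave peaking after 2–3 minutes. Starting at 20 instead of 60 µM Ca2+ can remove that wave and reduce sensitivity, even though low Ca2+ favors channel opening. The evidence for this is narrow, and the proposed role of intracellular stores is untested. The present line, however, has no delayed wave even at higher starting concentrations. It has no second phase to lose, so the laboratory can proceed at 20 µM.

1. Induce connexin and indicator expression for about 24 hours, because uncontrolled expression of leaky channels kills cells.
2. Prepare confluent cultures with and without antibody. Include uninduced cultures and cultures given 100 µM flufenamic acid.
3. Equilibrate each culture in 20 µM Ca2+ for 15 minutes at room temperature.
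4. Record a 20-second baseline at one frame per second, raise Ca2+ to 2 mM, and continue for ten minutes.
5. Add about 0.4 µM ionomycin. Its peak should clearly exceed the earlier response, showing that the indicator was unsaturated. Use each culture only once.
6. Calculate ΔF = F − F0, where F0 is baseline fluorescence, and average across cells. Divide by the peak ionomycin ΔF, then integrate from Ca2+ addition until just before ionomycin.
7. Calculate the percentage reduction as 100 × (1 − mean antibody area / mean control area).

Report this as a reduction in the Ca2+ response, since area need not be proportional to channel activity. If an inhibitor pushes traces below baseline, the area no longer measures Ca2+ load, and the result should be checked by dye uptake.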